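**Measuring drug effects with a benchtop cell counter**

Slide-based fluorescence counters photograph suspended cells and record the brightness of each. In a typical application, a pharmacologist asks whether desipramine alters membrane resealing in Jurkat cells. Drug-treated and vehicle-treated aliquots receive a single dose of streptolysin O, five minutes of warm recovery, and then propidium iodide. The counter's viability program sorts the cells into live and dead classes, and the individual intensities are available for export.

A viability program is built to separate strongly stained cells from the rest. Cells that have almost resealed take up so little dye that they usually pass as live. A drug could thus move the entire faint population upward, or create a band of middling intensities, without changing the displayed viability. Detecting this requires a cutoff based on unwounded cells, together with an early measurement, since sluggish repair may be complete five minutes after a mild injury.

1. Choose an exposure that makes the background of unwounded cells measurable, and lock it. Identify cells in brightfield so that unstained ones are counted.
2. Incubate both treatment groups on ice for five minutes with no toxin or with a series starting at 50–300 ng/ml. Adapt this range to the lot and cells.
3. Warm at 37 °C in calcium buffer for 1–2 minutes and chill promptly. Run calcium-free duplicates, plus five-minute recoveries to see whether any deficit persists.
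4. Now add the dye, staggering tubes so that each is read after five minutes of staining. Earlier addition would record wounds that later healed.
5. Export the intensities and discard the automatic classes. Draw the cutoff at the 99th percentile of living no-toxin cells, checking whether the drug changes that baseline. Use it at all doses.
6. Express incomplete resealing as 100 × (P − P₀)/(100 − P₀), taking P as the percentage over the cutoff and P₀ as its no-toxin counterpart.
7. Plot the distributions together. Give the faint population's median and separate counts of intermediate and fully stained cells, using the calcium-free peak as the reference for full staining.

Judge the drug where vehicle cells first begin to fail. Calcium-free samples, including a submaximal dose, should show that both groups were injured equally.

The evidence is sparse, comes mainly from flow cytometry, and varies among laboratories. Check that your counter resolves weak staining, and seek the same effect by microscopy of cells attached to coated coverslips.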